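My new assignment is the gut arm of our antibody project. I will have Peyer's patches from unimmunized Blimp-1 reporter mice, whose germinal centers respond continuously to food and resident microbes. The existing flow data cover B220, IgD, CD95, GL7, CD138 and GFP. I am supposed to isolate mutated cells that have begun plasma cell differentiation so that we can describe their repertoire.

The natural first move is to draw the CD95-positive, GL7-high gate and take whatever is green. I doubt that would be complete. In the spleen, GL7 seems to fall as Blimp-1 goes up, carrying mutated cells out of that gate. Yet taking every green cell brings in a dim, GL7-negative group that is largely germline.

I will therefore leave GL7 open within the B220-positive, IgD-low, CD95-positive population and view it against GFP, using wild-type cells to set the threshold. My provisional keepers are GL7-positive dim, GL7-positive bright and GL7-low or negative bright cells. My provisional reject is the GL7-negative dim group.

That pattern comes from sparse evidence in early primary responses, and chronically stimulated gut could differ. Conventional plasma cells may be well mutated here, and so might the dim group. I will index-sort and sequence a few cells from all five populations, with follicular B cells showing background error. For each cell I will calculate 100 times germline mismatches over high-quality bases assessed, then retain fractions where most cells exceed background.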